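On a quick reading, I would have taken a low ceramide signal to mean a tissue poor in that lipid. Yet when fat is washed out of a methanol extract with hexane, some ceramide leaves too, especially if the methanol contains more water. Other lipids stay put, so the extract looks sound.

What I take from this is that a purification has its own yield, which must be measured for the thing I want.

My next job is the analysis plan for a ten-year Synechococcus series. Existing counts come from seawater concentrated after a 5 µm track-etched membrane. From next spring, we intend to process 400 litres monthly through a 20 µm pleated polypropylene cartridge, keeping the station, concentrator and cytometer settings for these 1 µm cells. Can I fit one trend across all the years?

The cleanup changes partway through the record. If its yield changes as well, every later value shifts together, and more replicates only make the false shift more convincing.

My cartridge is the hexane, meant for bulky contaminants but taking some target with them. Switching filters is like changing the water content. I should expect a downward step, which a fitted line would present as ecological decline. The lipid chemistry can't tell me which rating avoids it.

For that I need the particular facts. A 20 µm cartridge, even pleated, can lose about a third of these cells, probably by entangling them, whereas 35 µm pleated polypropylene can equal the membrane's recovery of over 90%. Few products have been checked, so I'll trial the 35 µm version against our membrane, in replicate and at working flow. For each I'll divide total cells recovered by total cells supplied, then repeat the cartridge measurement with 400 litres of natural water. I'll join the records only if the recoveries agree.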